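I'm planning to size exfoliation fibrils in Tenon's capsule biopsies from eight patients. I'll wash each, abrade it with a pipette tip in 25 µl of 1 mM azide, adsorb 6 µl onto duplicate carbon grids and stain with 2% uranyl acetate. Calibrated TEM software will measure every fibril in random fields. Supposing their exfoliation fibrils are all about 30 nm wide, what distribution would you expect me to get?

The first thing I think about is what else will come off the tissue. Tenon's capsule is fibrous connective tissue made mostly of collagen, and any exfoliation material sits in scattered deposits among the collagen and elastic fibres. A pipette tip can't remove one without disturbing the other. Could the collagen be too scarce on the grid to matter? It would have to stay put while the deposits came away cleanly, and that seems unlikely when you're abrading the cut surfaces of a loose, collagen-rich biopsy. Washing removes blood and debris, but the abrasion then frees more fibrils.

Those will adsorb to carbon and show up well in uranyl acetate, and because you measure every fibril, they all enter your data. Collagen fibrils here should be very roughly 50 to 150 nm wide, so they would pull the mean upwards. You may also release fibrillin microfibrils, at about 10 to 12 nm. Calibration ensures that the widths are right but says nothing about identity, and duplicate grids will simply reproduce the mixture.

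I'd therefore classify each fibril before measuring it. Collagen has smooth edges and regular banding at about 67 nm, whereas exfoliation fibrils tend to be fuzzier, with less regular banding. I wouldn't sort by width, since that assumes the result. Immunogold labelling for LOXL1 or clusterin on a subset would support the assignments, and Tenon's tissue from patients without exfoliation would show you the background.

As planned, expect a broad, mixed distribution, probably dominated by thicker collagen fibrils and varying between patients. Your 30 nm fibrils would form only one peak or shoulder, which could be hard to see in biopsies with few deposits.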